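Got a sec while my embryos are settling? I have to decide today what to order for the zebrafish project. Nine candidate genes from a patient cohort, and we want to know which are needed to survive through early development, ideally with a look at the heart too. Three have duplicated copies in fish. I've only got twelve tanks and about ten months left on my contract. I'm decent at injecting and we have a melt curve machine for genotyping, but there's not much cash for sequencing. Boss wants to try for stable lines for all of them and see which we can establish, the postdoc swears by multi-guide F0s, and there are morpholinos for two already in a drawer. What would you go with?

I'd go with multi-guide F0s for all nine, then raise stable lines for the best two or three. Nine genes means twelve loci, which would swamp your tanks, and homozygous embryos are six to eight months away. Failing to establish a line also wouldn't show that a gene is essential.

1. Today, order Cas9 protein, three synthetic guides per locus (36 total, plus tracrRNA if using crRNAs), and primers for roughly 100 bp melt amplicons. Target separate sites in early shared exons or conserved domains. Add slc24a5 or tyr guides as a visible efficiency and injection control, and tbx5a as a heart control.

2. Inject about 1 nL of pooled RNP at the one-cell stage, aiming for 50 to 100 embryos per gene in each of three clutches. Target duplicates singly and together, matching the total dose in controls.

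3. Melt about eight embryos per target against uninjected siblings, and replace guides that show no shift. This confirms cutting but not loss of function, so a normal F0 is only a provisional negative.

4. Score survival daily to day five, and looping, rate and oedema at 48 and 72 hours. Oedema alone is often injection toxicity.

5. Repeat hits with independent guides, and start raising founders by month two. Use a single guide at a lower dose for lethal genes so the fish survive.

6. Outcross around month five, sequence just a few F1 carriers to choose frameshifts, and incross around month eight. The decisive result is a phenotype in about a quarter of embryos that tracks with homozygosity. Favour single-copy genes, since double mutants are only one in sixteen.

Use the morpholinos only as supporting evidence where they match the crispants. Before ordering, check ZFIN for existing alleles, since available carriers could save a generation. You can pitch this to your boss as the way to choose which lines get the tanks.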